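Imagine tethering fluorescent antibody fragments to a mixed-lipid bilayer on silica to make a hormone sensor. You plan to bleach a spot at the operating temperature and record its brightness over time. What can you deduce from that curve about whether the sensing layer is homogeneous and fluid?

Brightness returns as molecules exchange, so the final level gives the mobile fraction. Recovery time scales as spot radius squared divided by the diffusion coefficient, D. Anything that slows molecules without trapping them leaves the final level unchanged. Complete recovery therefore cannot prove homogeneity.

It follows that you should compare both D and mobile fraction with an identically coated fluid bilayer at operating temperature. Neither measure shows structure, and sparse imaging shows neutravidin coupling adds unidentified nanoscale features to wafer-supported 70:30 DMPC/DPPC. Your sensor may differ, so use atomic force microscopy before and after tethering before calling it homogeneous.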